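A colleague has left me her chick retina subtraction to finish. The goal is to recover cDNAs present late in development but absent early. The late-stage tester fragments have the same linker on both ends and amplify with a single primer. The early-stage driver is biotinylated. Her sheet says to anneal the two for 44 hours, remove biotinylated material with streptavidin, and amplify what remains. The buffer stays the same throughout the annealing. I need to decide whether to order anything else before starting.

The 44 hours made me pause, because I know a long incubation can ruin a suppression subtraction. There, two tester portions carry different adapters, and leftover strands must find each other in a second hybridization before they can amplify exponentially. After a first step much beyond 18 hours, that pairing may be too slow to give any library unless PEG goes up from about 5% to 15%.

Does anything in my protocol depend on leftover strands pairing? It does not. Every tester strand already has what it needs at both ends to amplify with the one primer. A strand that stays single for the entire incubation is still a good template. The selection comes from physically removing the driver and whatever has bound to it, and a long incubation helps that capture. I have no second hybridization to restart, so I will follow her sheet.

1. I will set aside some untreated tester as my reference.
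2. I will mix tester with excess biotinylated driver at her stated ratio, in her usual hybridization buffer.
3. I will overlay the mixture with oil, denature it, and anneal at her stated temperature for the full 44 hours.
4. I will capture the driver and its hybrids with streptavidin and keep the unbound fraction.
5. I will amplify that fraction with the linker primer, alongside a no-template control, and look for product on a gel.
6. I will compare the product with my reference by quantitative PCR, using a known late retinal transcript and a few shared ones. The late transcript should gain relative to the others.

If shared transcripts remain prominent, I will check how completely the streptavidin removed the driver and do another round with fresh driver, as is normal for this procedure. I have no reason to order concentrated PEG or shorten the incubation, and I can set up the tubes today.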